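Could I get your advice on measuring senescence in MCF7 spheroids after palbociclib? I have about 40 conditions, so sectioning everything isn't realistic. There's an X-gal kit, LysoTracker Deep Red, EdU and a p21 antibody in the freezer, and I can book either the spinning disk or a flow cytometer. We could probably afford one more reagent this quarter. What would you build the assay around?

I'd build it around flow cytometry and buy a fixable fluorescent beta-galactosidase substrate, such as CellEvent Senescence Green. Dissociation avoids uneven staining and imaging depth, and lets you score cells that are both beta-gal high and EdU negative.

Pool about 12 spheroids per condition after seven days of treatment, including vehicle and 1 µM palbociclib as references. Add 10 µM EdU for the last 24 hours, dissociate with TrypLE, strain and lightly fix. Incubate with the substrate for two hours at 37°C without CO2, since pH matters, then permeabilise and detect EdU in a non-green channel. Check that you have the click reagents, and pilot the combined stain on doxorubicin-treated monolayers to confirm the green signal survives.

Crucially, include a matched set given four to five days of drug washout before EdU. Palbociclib can enlarge cells and raise beta-gal during reversible arrest, so persistence is your best evidence of senescence. Start with small spheroids to limit quiescence in control cores.

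Keep X-gal and p21 for cryosections of a few key conditions, remembering that p21 may rise only modestly. The spinning disk is better if location within the spheroid matters. If the purchase falls through, live LysoTracker staining plus side scatter, with EdU on a parallel aliquot, makes a reasonable but less specific screen. Read it per cell, because total Deep Red fluorescence in intact spheroids tends to track viable tissue and can fall with arrest. How it behaves after a week of palbociclib is less certain, so check a few conditions against X-gal.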